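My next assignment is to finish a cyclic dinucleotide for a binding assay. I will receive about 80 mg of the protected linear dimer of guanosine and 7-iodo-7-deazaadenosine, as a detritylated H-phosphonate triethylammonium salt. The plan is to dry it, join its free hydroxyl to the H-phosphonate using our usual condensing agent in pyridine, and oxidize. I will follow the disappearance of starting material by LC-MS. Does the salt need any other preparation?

The nucleoside and counterion make me pause, because I know the detritylated triethylammonium salt of the 7-iodo-7-deazaadenosine H-phosphonate monomer is awkward. It dissolves poorly in acetonitrile and couples poorly with guanosine phosphoramidite, and more activator does not help. If I were making that first linkage, I would treat it with dichloroacetic acid and pyridine and dry it, even with no DMT group present.

But my material will already contain that linkage. My job is the ring closure, which runs in pyridine and uses a condensing agent to activate the H-phosphonate itself. There is no phosphoramidite to activate and nothing to dissolve in acetonitrile. This later step does not need the acid treatment, so adding it would only mean more handling of a valuable intermediate.

What I do need is ordinary dryness, since water consumes the condensing agent. I will co-evaporate the dimer from anhydrous pyridine, redissolve it at our normal cyclization dilution, and close the ring and oxidize as planned.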